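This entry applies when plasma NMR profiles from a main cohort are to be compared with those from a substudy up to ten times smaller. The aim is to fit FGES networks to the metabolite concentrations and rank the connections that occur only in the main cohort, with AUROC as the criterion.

1. Keep the main cohort whole, because reducing it to the substudy's size adds no AUROC for its unique connections.
2. Bootstrap each dataset at its own size and fit every resample, to obtain graded connection frequencies.
3. Sort by main-cohort frequency minus substudy frequency. Treat the leaders as provisional, since precision can be poor.
4. Simulate similar data at your sizes and compare with size matching, because the biomedical support covers engineered differences and may not carry over to natural ones.
5. Release the full-size ranking unless matching wins that comparison.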